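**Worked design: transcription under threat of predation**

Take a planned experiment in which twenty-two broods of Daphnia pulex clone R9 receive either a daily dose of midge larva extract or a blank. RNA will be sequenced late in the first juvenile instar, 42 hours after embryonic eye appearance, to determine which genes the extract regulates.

Equal age does not make these broods equivalent. At 42 hours, R9 forms two expression groups, likely molt phases, whose difference outweighs the cue response. Treatments spread unevenly between them can yield spurious hits.

Sequence broods individually, and color a principal component plot by treatment and the premolt genes kkv and nvd1. Where the markers follow the groups and treatments overlap, it is workable to compare within one group, using the markers' first principal component as a covariate. Because this can also remove true responses, always report the uncorrected comparison alongside it.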